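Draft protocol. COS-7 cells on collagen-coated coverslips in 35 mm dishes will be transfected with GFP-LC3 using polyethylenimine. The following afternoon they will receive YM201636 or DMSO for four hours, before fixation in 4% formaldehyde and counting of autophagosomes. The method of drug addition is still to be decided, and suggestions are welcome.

Comments. Two formulations will occupy these dishes in succession. Liquid lingers around and beneath coverslips, and anything carried forward may alter the solubility of what follows. YM201636 precipitates readily with various transfection reagents, for no established reason. Whether your polyethylenimine does this needs checking, but if so, you would underestimate the drug's effect on autophagosomes. Vacuoles would not exclude partial loss, since low doses also cause them. I suggest the following.

1. Dilute the drug in fresh, warm complete medium.
2. Wash every dish, controls included, at least three times with about 2 mL of drug-free complete medium, keeping the coverslips wet.
3. Add drug or vehicle and start timing.
4. Look for particles against the transfected vehicle control, and compare vacuolation in drug-treated mock-transfected and untransfected cells.
5. If there is precipitate or a weaker mock response, repeat with more washes before trying more drug.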